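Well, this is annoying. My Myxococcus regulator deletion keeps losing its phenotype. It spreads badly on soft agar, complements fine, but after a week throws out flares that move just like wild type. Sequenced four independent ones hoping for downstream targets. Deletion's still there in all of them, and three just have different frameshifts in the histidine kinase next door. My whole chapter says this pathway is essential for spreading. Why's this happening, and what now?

Most likely, the kinase causes the spreading defect when its regulator is missing. Three independent frameshifts strongly suggest that losing the kinase cures it, and your plates select for those cells because they escape the colony. Complementation fits too, since it gives the kinase its partner back.

My first guess is that the partnerless kinase phosphorylates another regulator that inhibits spreading. Alternatively, your regulator normally restrains the kinase's expression or a second branch of the pathway. Here is what I'd do.

1. Build clean kinase and double deletions. Compare them with wild type and the regulator mutant on 0.5% and 1.5% agar, scoring at two to three days, before flares appear. I expect the double to spread normally.
2. Put the intact kinase back into a frameshift suppressor at native expression, with an empty vector control. This is your quickest test, as the defect should return.
3. In parallel, add back a kinase with its conserved histidine changed to alanine. If the protein is stable and spreading stays normal, phosphotransfer is implicated. If the defect returns, suspect binding or phosphatase activity.
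4. Recheck the fourth flare for promoter changes, insertions or deletions at the kinase. If that locus is intact, its mutation could identify the downstream partner you wanted.
5. If that leads nowhere, select new flares from a regulator mutant carrying two kinase copies, so that simple kinase knockouts stop dominating.

Freeze all four suppressors, and start each assay from frozen stock. If the clean double still spreads badly, look for additional mutations in the flares, or polar effects of the frameshifts.

The chapter does need changing, because cells lacking the regulator can evidently spread, so the pathway isn't essential under these conditions. For now, write that loss of the regulator impairs spreading and that three of four suppressors carry kinase frameshifts. Your existing data stand, and the add-back could give the chapter a mechanism.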